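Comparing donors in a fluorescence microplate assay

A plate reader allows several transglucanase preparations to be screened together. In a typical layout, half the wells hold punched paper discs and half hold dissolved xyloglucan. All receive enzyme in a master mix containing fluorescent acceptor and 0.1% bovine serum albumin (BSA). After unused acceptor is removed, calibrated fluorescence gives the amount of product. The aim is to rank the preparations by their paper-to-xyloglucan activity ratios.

Ranking these ratios directly is unreliable, however closely the wells agree. At 0.1% BSA, activity on paper can be strongly suppressed, probably because enzyme sticks to fibres and reaches few chains. About 3% can boost it while scarcely changing activity in solution.

For each preparation, assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, with matching blanks. Keep the loading at about 1 µl per mg of paper. A gain on paper alone indicates a surface effect, whereas gains on both suggest enzyme stabilisation.

Measure retention in a second plate. Leave enzyme on discs overnight at each BSA level, humid and without acceptor. Elute in buffer for about six hours and assay on xyloglucan. Divide by the activity of enzyme processed identically without discs. Recovery that increases with BSA supports adsorption.

Calculate ratios at the lowest BSA level giving near-maximal activity on paper, and state that level. The 3% guide rests on limited evidence, so preparations may differ. Even the resulting ranking describes assay performance and does not establish intrinsic specificity.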